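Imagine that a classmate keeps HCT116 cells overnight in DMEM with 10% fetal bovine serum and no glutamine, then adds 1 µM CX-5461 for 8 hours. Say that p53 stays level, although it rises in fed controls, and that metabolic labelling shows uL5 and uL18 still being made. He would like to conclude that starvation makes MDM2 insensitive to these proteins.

His conclusion would blame MDM2 for a failure that lies upstream of it.

1. Why is continued uL5/uL18 synthesis insufficient evidence? It does not show that the drug acted. In these deprived cells, 1 µM fails even to lower pre-rRNA.

2. Which measurement is missing? He needs pre-rRNA by RT-qPCR alongside p53, each relative to vehicle in glutamine-free medium.

3. What should he do if both are flat? He should repeat the treatment at 10 µM, which restores both responses, and judge the pathway from those samples.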